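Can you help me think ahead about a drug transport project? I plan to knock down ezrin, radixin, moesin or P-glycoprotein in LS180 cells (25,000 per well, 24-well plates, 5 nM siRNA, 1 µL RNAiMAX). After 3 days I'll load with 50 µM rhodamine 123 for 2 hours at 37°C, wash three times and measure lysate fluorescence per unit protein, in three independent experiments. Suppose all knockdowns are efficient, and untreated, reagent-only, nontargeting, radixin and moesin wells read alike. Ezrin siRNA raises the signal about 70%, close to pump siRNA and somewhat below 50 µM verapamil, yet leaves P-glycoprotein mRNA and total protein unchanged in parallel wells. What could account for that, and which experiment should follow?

Let's start with what we measure: retained rhodamine, set by entry, efflux and potential-driven trapping in mitochondria. If ezrin had nothing to do with the pump, we would expect control-level fluorescence unless entry or trapping changed.

Could transfection make membranes leaky? Reagent-only, nontargeting, radixin and moesin wells all read alike, so general damage is excluded. Leaky cells would also tend to depolarize and lose dye during washing, making a 70% gain unlikely. Greater mitochondrial trapping is possible, but it would have to be both large and ezrin-specific. It would persist with the pump blocked, whereas reduced efflux would add little to verapamil's effect.

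Our likeliest explanation is that ezrin, which links membrane proteins to cortical actin, keeps P-glycoprotein at the cell surface. Without it, the pump is made normally but sits inside the cell, leaving mRNA and total protein unchanged.

We should next do surface biotinylation and blot for surface versus total P-glycoprotein, comparing ezrin with nontargeting siRNA and including a cytosolic protein as a leak control. We expect less surface pump, and little extra rhodamine accumulation from ezrin knockdown when verapamil is present. If surface levels hold, we would look next at reduced activity of correctly placed pumps.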